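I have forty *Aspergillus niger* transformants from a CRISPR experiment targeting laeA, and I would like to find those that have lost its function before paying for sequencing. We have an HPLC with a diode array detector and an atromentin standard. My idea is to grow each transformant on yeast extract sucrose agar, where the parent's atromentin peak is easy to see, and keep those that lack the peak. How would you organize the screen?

Move the screen to Czapek yeast autolysate (CYA) agar, or you risk discarding your real knockouts. Yeast extract sucrose agar lets this fungus produce atromentin without LaeA, as it does asperrubrol and JBIR86. On CYA, production needs the regulator. The masking happens in the culture, so it affects any detector.

First confirm that your HPLC readily detects atromentin from the parent on CYA. Then grow the transformants beside that control for seven days at 25 °C without light, extract them identically, and sequence those whose peak has gone.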